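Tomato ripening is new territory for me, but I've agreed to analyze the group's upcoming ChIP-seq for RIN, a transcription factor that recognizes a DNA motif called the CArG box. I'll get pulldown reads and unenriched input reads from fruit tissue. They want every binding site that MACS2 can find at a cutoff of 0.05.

The input file catches my eye. In one human liver dataset for the factor FXR, including input makes MACS2's list about eight times longer. Should tomato follow suit, I could be reporting noise.

I'll run identical calls with and without input, exclude known artifact regions, and isolate the input-dependent peaks. If they're scarce, or clearly richer in CArG boxes than matched random DNA, the input stays. If they're flat and motif-poor, I'll first try a better control or the no-control list cleared of input pileups, adopting it if established targets remain and motif content improves.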